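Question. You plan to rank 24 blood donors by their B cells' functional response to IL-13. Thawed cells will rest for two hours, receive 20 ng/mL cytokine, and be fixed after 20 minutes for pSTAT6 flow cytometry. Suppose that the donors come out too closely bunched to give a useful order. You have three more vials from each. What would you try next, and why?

Model answer. The assay samples the start of a process, while the ranking concerns its completion. An early signal can look healthy although a later requirement fails, so it tends to exaggerate function. Mitochondrial diagnosis has a comparable trap: in cells with faulty mitochondrial ribosomes, one subunit of a respiratory enzyme can blot normally while the enzyme's activity is low.

Here the reassuring marker is pSTAT6, and the work still to be done is gene induction. Donors express different amounts of a truncated IL-13Rα1 isoform, which supports STAT6 phosphorylation but induces many genes weakly and opposes the full-length receptor. Similar signals may therefore conceal poor responders, though the donor evidence is limited. More precise phosphorylation measurements are unlikely to expose them.

I would switch to a downstream output. I would isolate B cells by negative selection, culture them with and without 20 ng/mL IL-13 for about 24 hours, and stain for viability, CD19 and CD23. Each donor's score would be the percentage of live B cells positive for CD23 with cytokine, minus that in the parallel untreated culture. I would keep 30-minute pSTAT6 as a secondary measurement and retest the extremes from another vial.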